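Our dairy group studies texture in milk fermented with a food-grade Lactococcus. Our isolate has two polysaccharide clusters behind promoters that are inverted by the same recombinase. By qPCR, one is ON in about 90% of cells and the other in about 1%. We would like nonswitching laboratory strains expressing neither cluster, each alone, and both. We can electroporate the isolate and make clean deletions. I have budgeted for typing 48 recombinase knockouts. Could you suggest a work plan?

Spend that typing budget later. Knockouts retain their ancestors' orientations, so about nine in ten will express only the first cluster. With independent switches, only one in a thousand will express just the second.

Make one clean knockout, in any state. Electroporate it with a replicating lactococcal plasmid that expresses the recombinase and can be cured. The aim is to restart inversion without the native preference, making scarce states easy to recover.

That effect is known from one Bacteroides enzyme, so test it in your isolate. During selective growth, compare orientation qPCR with the knockout and wild type. Move on when both directions are common at both promoters, adjusting expression or adding transfers as needed.

Then propagate parallel cultures without antibiotic and spend your 48 tests on colonies that have become sensitive. Save independent isolates of each type, checking for absence of plasmid and recombinase and for unchanged orientations after subculture. If curing fails or a type never appears, use allelic exchange. Measure both clusters' transcripts in every type before interpreting texture.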